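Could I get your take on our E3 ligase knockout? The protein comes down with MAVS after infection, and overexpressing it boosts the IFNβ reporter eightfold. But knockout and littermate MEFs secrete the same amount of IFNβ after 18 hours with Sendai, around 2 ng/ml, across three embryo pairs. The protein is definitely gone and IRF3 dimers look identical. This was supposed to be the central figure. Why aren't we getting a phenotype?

The ligase may be dispensable in MEFs, since neither MAVS binding nor overexpression establishes a requirement. But your negative covers one stimulus, and wild-type Sendai can hide a partial contribution, possibly through its interferon antagonists. How often is unknown, so compare it with a C- or V-deficient strain, Newcastle disease virus and transfected 5′-triphosphate dsRNA.

Normal IRF3 dimers also leave NF-κB and IRF7 untested, so measure IL-6 and IFNα, starting with any stored supernatants.

Strong, prolonged infection could hide a contribution too. Try your usual Sendai dose and 10- and 100-fold dilutions, measuring Ifnb1 mRNA and phospho-IRF3 at 3, 6 and 9 hours. Include Il6 and Nfkbia for NF-κB, and non-α4 Ifna for IRF7. Confirm any defect by restoring the ligase.

If those all match, knock down the closest paralogue in both genotypes to test redundancy, and try bone marrow macrophages for cell specificity. Also run a catalytically dead ligase in the reporter, since an equal boost would suggest scaffolding or an overexpression artefact. If the knockouts still respond normally, I'd report that and rethink the central figure.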